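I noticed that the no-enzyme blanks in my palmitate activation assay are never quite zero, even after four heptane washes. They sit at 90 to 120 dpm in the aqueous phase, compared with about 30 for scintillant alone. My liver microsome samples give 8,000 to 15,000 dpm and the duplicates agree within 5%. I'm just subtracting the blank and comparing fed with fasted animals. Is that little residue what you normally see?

Yes, that is a normal blank, and a good one. A trace of palmitate always stays in the aqueous phase, and labeled stocks usually contain a little polar impurity that heptane cannot remove, so more washes are unlikely to gain you anything.

Your blank is only 60 to 90 dpm above scintillant alone, and the whole blank is at most 1.5% of your sample counts, which is smaller than the disagreement you allow between duplicates. Subtract the mean no-enzyme blank from each run, as you are doing. It already includes the counter background, so don't take off the 30 dpm as well.

Keep a note of the blank from run to run. If it ever climbs to several hundred dpm, erratic values usually mean heptane carryover during sampling, while a steady rise suggests aging label. For now, carry on with the comparison, putting fed and fasted samples in the same runs so that day-to-day variation affects both equally.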